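Staining for CD115 is meant to pick out macrophages among cells washed from the mouse abdomen. However, some apparent dendritic cells also carry it and inflate the count. A second stain, RELMα, splits the mixed subset.

In brown fat from cold-exposed mice, the macrophage marker F4/80 also labels dendritic cells. These probably supply most of the division signal attributed to macrophages. In both cases, a label covers more cell types than its users intend.

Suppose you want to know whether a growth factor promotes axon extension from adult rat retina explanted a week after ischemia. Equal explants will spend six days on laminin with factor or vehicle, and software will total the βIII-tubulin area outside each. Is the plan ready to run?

One stain decides what counts here, so any other population that bears it will be added to the intended one.

| Label | Intended | Also included |
|---|---|---|
| CD115 | Macrophages | Apparent dendritic cells |
| F4/80 | Macrophages | Dendritic cells |
| βIII-tubulin | Axons | Migrating glia |

Area will overstate axon growth, and a factor that merely mobilized glia could pass as regenerative.

The plan needs amending. Ischemia sends more Müller cells and astrocytes out of explants, and some express βIII-tubulin. Add a stain for the glial marker GFAP. Unlike separated cells in a cytometer, axons often lie along glia, so don't erase every GFAP-positive pixel. Resolve overlaps confocally, and count tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the edge, blind to treatment.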